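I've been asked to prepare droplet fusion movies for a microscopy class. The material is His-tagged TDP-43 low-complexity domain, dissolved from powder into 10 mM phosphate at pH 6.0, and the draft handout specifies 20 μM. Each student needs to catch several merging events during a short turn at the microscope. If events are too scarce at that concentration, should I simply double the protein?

My instinct is to add protein, though I should check where that would put me. This preparation does reach a point where more is worse. Between 40 and 100 μM, the droplets go from a few micrometers wide to under one and stop fusing. By 200 μM, even the cloudiness has dropped. If the handout called for either of those higher concentrations, I would examine a diluted sample first.

It calls for 20 μM, however, and doubling takes me only to 40 μM. Fusion improves over exactly that interval with this fragment and buffer. Scarce events at the starting concentration would have the ordinary explanation of too little protein, so I have no reason to run a downward series or bring in RNA.

I'll dissolve twice as much powder per volume, allow 5 min at 25 °C, and record droplets touching and rounding up as usual. Each group will get a fresh preparation so that their movies show samples of similar age. I'm changing the handout to 40 μM.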